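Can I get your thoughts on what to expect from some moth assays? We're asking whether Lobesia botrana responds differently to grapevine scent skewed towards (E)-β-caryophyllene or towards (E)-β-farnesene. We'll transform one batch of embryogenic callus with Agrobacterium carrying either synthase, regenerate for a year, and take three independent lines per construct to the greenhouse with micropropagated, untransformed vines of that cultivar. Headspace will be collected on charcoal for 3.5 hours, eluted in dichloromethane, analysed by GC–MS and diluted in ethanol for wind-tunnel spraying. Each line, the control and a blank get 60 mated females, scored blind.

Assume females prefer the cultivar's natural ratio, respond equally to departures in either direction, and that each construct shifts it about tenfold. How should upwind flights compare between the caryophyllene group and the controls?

Let's imagine we get the wrong answer even though the blank is quiet and the control vines attract well. Which step could those controls miss? Working backwards, spraying and collection are shared, but plant history differs: only the engineered vines went through callus, Agrobacterium and regeneration. If that history changed their odour, we could blame the ratio for something else.

How large would that effect have to be? It would need to rival a tenfold shift in a cue that we're assuming the females care about. Insertion effects and most somaclonal changes differ between lines, so they are unlikely to push three independent lines the same way. A variant already in the shared callus, or lingering juvenility, could affect all three. But the controls are the same cultivar, have also come through tissue culture and share the greenhouse, and our GC–MS would reveal any broad change in the blend. We'd need a shared change that is behaviourally strong yet chemically inconspicuous. That is possible, and a regenerated empty-vector line would test it, but it is unlikely to overturn the prediction.

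Could we instead lose the intended difference between leaf and tunnel? Both compounds are sesquiterpene hydrocarbons of similar volatility, and all extracts get the same handling. Unequal recovery might nudge the ratio, but it would hardly erase a tenfold contrast.

So we should expect fewer upwind flights to the caryophyllene lines than to the untransformed controls, probably still above the blank because the other host volatiles remain. Extra caryophyllene moves the blend away from the preferred ratio, and under our symmetry assumption the farnesene lines should show a similar reduction. The assumptions don't fix the size of the drop, but if it appears across the three lines with the remaining blend broadly unchanged, we can reasonably attribute it to the ratio.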